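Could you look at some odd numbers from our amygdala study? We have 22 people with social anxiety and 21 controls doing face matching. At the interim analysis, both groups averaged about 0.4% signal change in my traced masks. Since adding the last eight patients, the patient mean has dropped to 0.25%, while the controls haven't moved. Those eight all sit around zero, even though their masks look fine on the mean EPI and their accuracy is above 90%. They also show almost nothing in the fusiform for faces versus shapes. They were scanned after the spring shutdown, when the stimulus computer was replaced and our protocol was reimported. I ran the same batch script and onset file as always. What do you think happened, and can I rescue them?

My best bet is that your onset file no longer matches what happened in the scanner. Losing the fusiform response despite good accuracy suggests that they did the task and you are modelling the wrong moments, which is usually recoverable.

Compare the logs and DICOM headers from one old and one new session, checking these in order:

- The start may have shifted. The reimport could have changed the dummy scans, or the new computer may handle the trigger differently. Recalculate onsets relative to the first volume you analyse.
- The task timing or order may have changed. Durations counted in frames change with refresh rate, and a reinstalled task may shuffle blocks. Build each person's onsets from their own log.
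- The TR may have changed while your script kept the old value, causing a growing mismatch. Rerun with the correct TR and slice timing.

The quickest test is to plot the eight patients' average fusiform time course over that of earlier participants. A constant shift points to the start, growing drift to TR or durations, and rearranged blocks to order. Check individuals too, since randomised orders will average out.

If the logs are missing, run the task on the new computer with a phantom and time it against the triggers. You can also estimate the offset from early visual cortex, then confirm that the fusiform response returns. Don't tune it on the amygdala, as that would bias your result.

If timing is right, compare echo time, flip angle, coil and temporal SNR, and check that the correct images are displayed. Acquisition or stimulus errors may mean rescanning or excluding the eight.

Don't interpret the 0.25% yet, and sort this out before scanning anyone else. Because only patients were scanned after the shutdown, report results with and without them even after a repair, and add a few controls on the new setup if you can.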